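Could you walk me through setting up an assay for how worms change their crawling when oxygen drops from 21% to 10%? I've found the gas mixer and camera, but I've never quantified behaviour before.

I'd film about 20 young adults in a shallow flow chamber, giving them five minutes at 21% oxygen, five at 10% and five back at 21%. Decide about food first. N2 responds only weakly on a lawn, but after about an hour without food it slows transiently at the downshift. For sustained slowing on food, use npr-1 mutants, which also make a good positive control.

The chamber can be a clear lid with an inlet, an outlet and a gasket holding it a millimetre or so above the agar. Mix oxygen with nitrogen, humidify it through a small bubbler, and start at about 50 to 100 ml/min. Keep flow and temperature identical between mixtures, because worms sense changes in both. Use short tubing and measure with an oxygen probe how long the chamber takes to switch, aiming for seconds rather than minutes.

For the off-food assay, use synchronised day-one adults on unseeded NGM with no surface liquid. A filter paper border soaked in 20 mM copper chloride keeps them in view. Let them settle under flowing 21% oxygen for ten minutes, then record at 10 to 15 frames per second with even backlighting and fixed exposure. Film a ruler for scale and log the switch times.

Tierpsy Tracker is free and gives speed, reversals and posture, while Fiji with wrMTrck is simpler if speed is enough. Plot each plate's speed in five-second bins, then compare the minute before the drop with the first 30 seconds after it and the last minute at 10%. That separates transient from sustained responses. Collect six to eight plates per condition over three days, counting each plate as one replicate.

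For posture, total bending can understate the response, because fasted worms undulate less and turn more as oxygen falls. Convert each midline to about 24 signed inter-segment angles and run principal component analysis on pooled N2 frames from both oxygen levels. Reconstruct every posture from those first two components (eigenworms) to get undulation, which should look like regular travelling waves. The remainder is turning. Plot each mode's summed absolute angles as you did speed, using forward movement only.

Include a sham switch from 21% to 21% to reveal pressure artefacts, and take one pilot video through the entire analysis before collecting more. Lighting problems are much easier to fix at the microscope than afterwards.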